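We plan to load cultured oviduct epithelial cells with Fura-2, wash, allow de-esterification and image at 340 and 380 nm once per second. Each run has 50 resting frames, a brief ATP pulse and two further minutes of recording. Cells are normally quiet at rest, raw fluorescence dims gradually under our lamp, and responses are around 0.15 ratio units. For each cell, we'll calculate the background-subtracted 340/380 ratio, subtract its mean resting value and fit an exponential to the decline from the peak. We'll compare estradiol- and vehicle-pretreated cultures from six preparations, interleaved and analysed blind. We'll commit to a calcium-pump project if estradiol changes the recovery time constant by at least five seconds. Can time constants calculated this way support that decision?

I need to know whether anything besides calcium recovery could move the fitted constant by five seconds. Sampling at 1 Hz is ample for a decay lasting tens of seconds. Quiet cells should give a clean resting segment, and interleaving and blinding cover run order and analyst bias, with the six preparations as replicates.

The dimming needs more thought. A ratio cancels it only if both channels lose the same fraction. Fura-2 bleaching can produce fluorescent products with altered calcium sensitivity, and cellular autofluorescence survives ordinary background subtraction, so I can't assume that. Subtracting the resting mean removes an offset but leaves any slope.

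How much slope would matter? Suppose the resting ratio is near one and the channels diverge by just 1% per minute. From the middle of the baseline to the end of recording is about 145 seconds, giving a shift of 0.024. That is a sixth of the response. With a true constant of 30 seconds, the real signal at the end is only 0.003, so drift would dominate the tail. For a fit decaying to zero, I estimate a bias of roughly ten seconds. A free plateau would absorb some of this, but it would still confuse slope with decay.

Would the bias cancel between groups? Only partly, because it scales with drift divided by response amplitude. If estradiol reduced the peak from 0.15 to 0.10, a ten-second bias would become about fifteen, meeting the decision threshold with no change in clearance. A difference in dye loading could also alter the drift. Blinding and replication would preserve either error. I don't know that the ratio drifts this much, but nothing stated excludes it.

The resting frames offer a way to estimate each cell's slope. Extrapolating 50 seconds across another two minutes is uncertain, though, especially if bleaching is curved, so I'd want the shape checked over a full recording.

I wouldn't commit on time constants calculated as proposed. I'd fit each cell's resting trend and subtract its extrapolation before fitting recovery, and I'd validate that correction on buffer-pulse runs from both treatment groups under identical illumination. If those runs come out flat, a corrected five-second difference that holds across preparations can support the pump project.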